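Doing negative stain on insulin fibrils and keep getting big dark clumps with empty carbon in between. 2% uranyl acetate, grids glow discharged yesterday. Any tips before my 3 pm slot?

Glow discharge again just before use, for about 30 seconds at 15 mA. Yesterday's grids have probably turned hydrophobic, which gives patchy sample and stain.

Insulin fibrils also clump, especially near pH 5 to 6. Dilute to about 0.05 to 0.1 mg/mL in 10 mM HCl, assuming you grew them in acid, and pipette well. Avoid phosphate, which precipitates uranyl, and spin the stain for five minutes.

Apply 4 µL for a minute, blot, wash on two drops of water, then stain for 30 seconds and blot to a thin film. Make a second grid after 30 seconds of bath sonication, which loosens bundles but shortens fibrils.

Take a buffer-only grid along too. If it has clumps, the problem is stain precipitate. Otherwise, try the edges of your clumps, where single fibrils often stick out.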